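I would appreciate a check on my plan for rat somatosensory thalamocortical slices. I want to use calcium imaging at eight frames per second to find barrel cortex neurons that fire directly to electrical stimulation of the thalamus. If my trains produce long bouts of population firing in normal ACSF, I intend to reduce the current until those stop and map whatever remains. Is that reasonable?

Test it first. In young mouse auditory slices, limited evidence shows that network bursts can start below detectable direct spiking. In your preparation, losing direct responders at low current is therefore a risk, though not established.

Step through 10–150 μA, scoring pulse-locked spikes and bursts separately in layers 4 and 5. If early spiking is reliable and plateaus below the burst threshold, keep your plan. Otherwise, try 40 μM APV at a current that consistently evokes bursts without it but none with it. Confirm that the early field potential survives and, since direct spiking still may not, report a possibly biased subset.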